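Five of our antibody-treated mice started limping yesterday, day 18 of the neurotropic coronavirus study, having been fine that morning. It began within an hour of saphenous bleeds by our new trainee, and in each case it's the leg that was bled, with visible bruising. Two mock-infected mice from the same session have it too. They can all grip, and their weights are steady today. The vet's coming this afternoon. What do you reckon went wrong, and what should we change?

This is almost certainly injury from the bleeds. The timing, the bruising on the sampled leg and the affected mocks all point that way, and preserved grip and steady weights are reassuring.

The likeliest cause is a haematoma from deep or repeated punctures, or too little pressure afterwards. Next is a strain or bruising from holding the leg too tightly. Nerve injury or fracture is much less likely, but ask the vet to check for knuckling, deformity and inability to bear weight. Bruising should be clearly improving within two or three days.

For now, put food and gel on the floor, photograph the bruises, check the other mice from that session and avoid bleeding those legs. Agree pain relief with the vet, mentioning that NSAIDs could affect your inflammatory readouts, so buprenorphine may suit better.

Before the next session, I'd make these changes:

- Have an experienced person watch the trainee's technique, then supervise them on uninfected mice until they're signed off.
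- Use a restraint tube and extend the leg gently by the skin fold above the knee, without twisting or prolonged squeezing.
- Warm the mouse, clip the fur and apply a little petroleum jelly so the vein shows and blood beads.
- Make one shallow prick with a 25 to 27 gauge needle, and hand over after two failed attempts.
- Release the grip before pressing with gauze for 30 to 60 seconds, since the hold acts as a tourniquet. Check bleeding and gait ten minutes later.

Record this as a procedural event and flag these limb scores so they aren't counted as viral disease. In future, score before bleeding and spread each operator across treatment groups.

Day 18 is still within the window for coronavirus demyelination, so check them twice daily, using the two mocks as your guide to recovery. Weakness in the other leg, a limp tail, loss of grip or falling weight would warrant a fresh neurological assessment against your endpoints.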